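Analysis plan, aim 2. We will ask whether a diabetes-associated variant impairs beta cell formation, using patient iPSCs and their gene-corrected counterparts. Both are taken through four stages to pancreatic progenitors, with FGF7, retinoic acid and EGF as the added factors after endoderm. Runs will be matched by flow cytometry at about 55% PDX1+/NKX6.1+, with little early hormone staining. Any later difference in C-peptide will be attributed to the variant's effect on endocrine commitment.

Matching must also cover intestinal identity. These media lack a BMP inhibitor, so the double-positive cells may carry a gut program that accompanies poor endocrine yield, however scarce early hormone staining is. We will co-stain CDX2 and report, per genotype, triple-positive cells divided by all PDX1+/NKX6.1+ cells. If that fraction is high, both genotypes will be repeated with and without 50 ng/mL Noggin across stages 2–4. Evidence for this remedy is limited, and C-peptide+/NKX6.1+ yield will decide its adoption, because CDX2 can fall without endocrine benefit, as happens with brief early LDN193189.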